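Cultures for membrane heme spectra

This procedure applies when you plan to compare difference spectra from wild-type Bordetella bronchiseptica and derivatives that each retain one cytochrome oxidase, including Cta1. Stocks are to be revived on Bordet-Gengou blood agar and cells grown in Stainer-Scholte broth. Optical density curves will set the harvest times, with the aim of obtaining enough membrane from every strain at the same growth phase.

1. Revive the stocks on blood agar at 37°C, allowing the Cta1-only strain at least 72 hours. Its colonies can appear a day behind those of wild type.

2. Restreak on Stainer-Scholte agar and incubate at 37°C until colonies can be picked. This is the essential step. Cta1-only cells moved straight from blood agar into broth can give no growth and hence no membranes, whereas cells from this second plate do grow.

3. Take every comparison strain through that plate as well. Even strains that start readily need the same history, so that preparation is not confounded with genotype in the spectra.

4. Inoculate supplemented broth from the new colonies and grow for 18 hours at 37°C. This provides established starters.

5. Dilute to an OD600 of 0.1 and shake in air at 37°C. Expect broadly similar harvest times for wild type and the Cta1-only strain, since their growth rates are now close.

6. Harvest at a matched growth phase, because oxidase content can change as cultures age. If a starter needs replacing, return to the Stainer-Scholte plate.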